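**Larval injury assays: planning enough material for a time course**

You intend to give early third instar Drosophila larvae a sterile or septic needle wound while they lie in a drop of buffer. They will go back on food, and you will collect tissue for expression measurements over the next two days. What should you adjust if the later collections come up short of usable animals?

**First action:** Try making the puncture under mineral oil if you see tissue leaving the wound. Gut and fat body can burst out of larvae this young when they are pierced in PBS, and simply wounding more animals leaves that loss uncorrected. Oil may prevent it, although how much the medium matters relative to technique is unsettled.

**Setup:** Put 50 µL of oil on eight stacked sheets of parafilm. Apply any bacterial coating in PBS before larvae enter the oil. Pierce the side of abdominal segment 7 or 8 with a tungsten carbide needle that has a 1 µm tip. Keep all groups, unwounded ones included, in oil on ice for ten minutes before feeding them. Reject animals with protruding tissue, and collect wounded ones only if they show a melanized clot.

**Deciding:** Wound about 30 larvae per medium yourself, alternating media and changing nothing else. Tally extrusions and clotted survivors the following day. Poor yields in both call for work on depth and handling, while good yields in both let you stay with buffer. If oil gives clearly more intact survivors, use it for the time course.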